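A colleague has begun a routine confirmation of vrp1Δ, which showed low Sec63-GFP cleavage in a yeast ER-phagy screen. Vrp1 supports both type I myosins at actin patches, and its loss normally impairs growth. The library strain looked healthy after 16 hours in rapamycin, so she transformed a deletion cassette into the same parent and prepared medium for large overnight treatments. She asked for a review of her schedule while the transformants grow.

Remaking the deletion and repeating the screen is what nearly anyone would do, but this schedule borrows its survival estimate from a suspiciously fit strain. That stock may be suppressed. Fresh mutants with severe patch defects, including loss of End3 or both type I myosins, tolerate overnight rapamycin badly. Hers probably will too, and extra volume cannot separate death from failed reporter delivery.

She should postpone the large cultures and spot both versions beside the parent at permissive and high temperatures. If only the transformants fail when warm, suppression is likely, though unproven. Their viability early and late in rapamycin should set the assay window, because the extent of death is uncertain.

I recommend preparing a Vrp1 degron with a short readout, as acute loss may also be lethal overnight. She should start with 90 minutes in 250 µM auxin, verify depletion, and add 200 ng/mL rapamycin. The percentage of Atg11 puncta colocalizing with Atg40 should roughly triple over three hours in vehicle and auxin-treated no-degron controls. A blunted increase would support an early defect.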